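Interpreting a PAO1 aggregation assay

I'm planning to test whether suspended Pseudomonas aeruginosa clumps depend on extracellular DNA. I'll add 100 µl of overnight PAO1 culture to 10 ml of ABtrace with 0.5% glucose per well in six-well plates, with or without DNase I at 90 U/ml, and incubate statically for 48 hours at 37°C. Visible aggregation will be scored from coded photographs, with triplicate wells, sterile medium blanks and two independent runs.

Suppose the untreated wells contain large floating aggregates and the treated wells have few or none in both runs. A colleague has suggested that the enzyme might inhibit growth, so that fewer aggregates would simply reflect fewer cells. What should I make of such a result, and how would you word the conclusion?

Your colleague's suggestion turns on what the treated wells receive besides the ability to digest extracellular DNA. DNase I is a protein of about 31 kDa that does not cross the intact bacterial envelope, so it has no ready access to the chromosome. PAO1 also has no need of extracellular DNA as food in a medium supplying glucose, ammonium and phosphate. To erase large aggregates through cell number alone, the enzyme would have to suppress growth substantially over 48 hours from a generous 1% inoculum. A slight lag would not do it, and strong inhibition should leave the wells conspicuously clear. I think that explanation is unlikely.

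The preparation also adds protein and possibly salts or storage buffer. For a typical purified enzyme, 90 U/ml is roughly a few tens of micrograms per millilitre, against 5 mg/ml glucose, so its nutritional contribution is small. Contaminating protease would have to be active enough to strip adhesins, which is improbable with a good grade of enzyme. Giving the untreated wells the same buffer covers the vehicle.

If you want a growth measurement to satisfy your colleague, bear in mind that clumping errors will not cancel between the groups. Aggregates distort optical density and can plate as single colonies, and only the untreated wells would be full of them. Total protein from washed cells collected from the whole well would be a fairer comparison, although I would expect similar growth.

I would take the result as good evidence that the aggregates depend on extracellular DNA, and write: "DNase I (90 U/ml) markedly reduced visible suspended aggregates of PAO1 after 48 hours of static growth in glucose ABtrace in two independent experiments, indicating that extracellular DNA is required for normal formation or maintenance of large aggregates under these conditions." Because the enzyme was present throughout, that wording rightly leaves formation and maintenance unseparated.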